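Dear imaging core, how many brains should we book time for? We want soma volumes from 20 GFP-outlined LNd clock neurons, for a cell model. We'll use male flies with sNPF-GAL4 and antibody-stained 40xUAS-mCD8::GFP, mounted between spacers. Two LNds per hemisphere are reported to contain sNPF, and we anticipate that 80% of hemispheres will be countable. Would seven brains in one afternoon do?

Flattening under the coverslip is the usual worry with volumes, but your spacers take care of it. What concerns us is that the booking equates cells that exist with cells that will be marked. Labelling can vary sharply between subgroups, leaving far fewer visible than are present. In newly infarcted mouse hearts, for example, only a minority of fibroblasts containing an activation protein light up its reporter, probably owing to a delay.

Your peptide map counts the equivalent of protein-positive cells, whereas we can measure only reporter-positive ones. The afternoon would end well short of your target.

This driver rarely labels sNPF's clock neurons, probably because it carries only some of the gene's regulation. Expect under 0.5 LNds or s-LNvs per male hemisphere, rather than two and four, and about zero in females. For male LNds, 0.25 is a rough planning figure from one line and few animals. Brains needed equal k/(2rf), with k cells wanted, r positives per hemisphere and f the countable fraction. That gives 20/(2 × 0.25 × 0.8), or 50 brains.

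Please book a pilot first. Fix about 20 hours after lights-on, identify LNds with Timeless and PDF staining, and use mushroom body GFP to confirm that the cross and staining worked. We'll recalculate from your count, and if it is near zero, you should change drivers.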